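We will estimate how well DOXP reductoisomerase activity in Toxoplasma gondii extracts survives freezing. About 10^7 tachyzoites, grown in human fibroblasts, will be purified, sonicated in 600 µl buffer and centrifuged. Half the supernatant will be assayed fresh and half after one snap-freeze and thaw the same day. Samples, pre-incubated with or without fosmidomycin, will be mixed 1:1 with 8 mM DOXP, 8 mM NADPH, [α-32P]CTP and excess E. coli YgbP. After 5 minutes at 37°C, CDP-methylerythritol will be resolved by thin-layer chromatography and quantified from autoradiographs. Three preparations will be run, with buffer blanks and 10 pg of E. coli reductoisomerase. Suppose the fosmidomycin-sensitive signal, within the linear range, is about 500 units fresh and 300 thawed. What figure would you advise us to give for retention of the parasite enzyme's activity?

This is a coupled assay. DOXP reductoisomerase uses NADPH to convert DOXP to methylerythritol phosphate, and YgbP then joins that product to labelled CTP to form CDP-methylerythritol. With YgbP in excess and the signal in its linear range, the radioactive spot reports the amount of active reductoisomerase. Subtracting the signal that remains with fosmidomycin removes background that does not depend on that enzyme.

Tachyzoites grown in fibroblasts will carry some human material through purification, so it is reasonable to ask whether the host contributes. To do so, it would need to make methylerythritol phosphate from DOXP in a fosmidomycin-sensitive reaction. Human cells make isoprenoid precursors by the mevalonate pathway and have no DOXP reductoisomerase. Host enzymes may turn labelled CTP into other products, but these should either separate on the plate or appear equally with and without inhibitor. Host carryover therefore cannot reasonably account for the signal being compared.

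The comparison itself is well matched. Both halves come from the same supernatant, so they start with the same amount of enzyme, and the coupling enzyme and substrates are supplied at the time of assay. The buffer blanks check the reagents, and the E. coli reductoisomerase confirms that the coupled reaction works.

I would advise reporting about 60% retention, from 300 divided by 500, which is a loss of about 40%. Calculate the thawed-to-fresh ratio separately for each of the three preparations and give the mean and spread. Describe it as the fosmidomycin-sensitive DOXP reductoisomerase activity retained in T. gondii extract after one snap-freeze and same-day thaw in this buffer.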